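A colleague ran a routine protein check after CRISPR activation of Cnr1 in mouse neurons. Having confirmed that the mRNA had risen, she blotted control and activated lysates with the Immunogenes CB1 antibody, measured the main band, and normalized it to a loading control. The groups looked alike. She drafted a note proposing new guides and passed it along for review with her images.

Most people would start with the strongest band too, especially with a knockout-validated antibody. However, disappearing when a gene is deleted does not mean increasing when it is activated. Here the strong ~33 kDa band tends to stay put, and the response appears in the weak ~45 kDa band, which can gain two- to fivefold. Her guides may be fine.

Pooling the bands would be a poor repair. The total changes by 1 + f(F − 1), where f is the responsive band's share of control signal and F is its fold change. With a 15% share, tripling gives only 1.3-fold overall.

She should remeasure the bands one at a time, within linear ranges set by a lysate titration, and express each loading-corrected value relative to the matching band's control average. Both belong in her note.

Because she has already seen these images, and experience elsewhere is mixed, she should then test new lysates with 45 kDa declared as the endpoint, backed by a second antibody. Ordering guides can wait for that answer.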